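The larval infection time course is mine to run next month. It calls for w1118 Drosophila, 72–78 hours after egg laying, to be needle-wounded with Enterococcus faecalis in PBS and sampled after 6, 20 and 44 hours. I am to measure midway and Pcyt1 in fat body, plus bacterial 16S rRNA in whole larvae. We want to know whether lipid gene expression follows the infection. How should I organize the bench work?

I should try puncturing under mineral oil before committing the time course to PBS. In buffer, larvae this young can lose gut and fat body through the wound, taking away both the animal and my RNA source. Oil gives usable samples across my time window, though its advantage over PBS is not established.

This will be my oil procedure.

1. I will stack eight parafilm sheets and put 50 µL of mineral oil on top.
2. The septic group gets a brief dip in E. faecalis at OD600 10 in PBS before entering the oil. My sterile injury and unwounded groups go straight into clean oil.
3. I will wound laterally, in abdominal segment 7 or 8, using a 1 µm tungsten carbide tip.
4. Every group, unwounded included, then spends ten minutes in oil on ice and moves to fresh food.
5. I will discard anything with extruded tissue. At harvest, a wounded larva counts only if I can see a melanized clot at the site.

Each harvest needs its own unwounded and sterile injury controls. A clean wound pushes midway down and Pcyt1 up for around a day, so at 6 and 20 hours I could easily mistake injury for infection.

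For 16S, coated larvae wounded in oil should average over ten times the uninfected background at six hours. Whole animals also carry bacteria on the cuticle and in the gut, so I need a coated, unwounded group to identify infection through the wound.

My first session will go to about 30 larvae per medium, switching between PBS and oil with needle, site and ice hold unchanged. I will count extrusions, then survivors with clots a day later. If both go badly, I work on depth and handling. If both go well, I keep PBS. If oil leaves clearly more intact survivors, I book the time course in oil.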